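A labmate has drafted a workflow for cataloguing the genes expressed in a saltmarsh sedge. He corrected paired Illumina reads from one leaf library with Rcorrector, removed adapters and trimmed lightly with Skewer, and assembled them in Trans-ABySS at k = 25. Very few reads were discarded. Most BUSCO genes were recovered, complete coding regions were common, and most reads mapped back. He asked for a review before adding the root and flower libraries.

The workflow is sound, and he should carry on with it. Gentle trimming deserves a second look when the assembler is SOAPdenovo-Trans, whose BUSCO recovery at this k-mer size can drop by something like half unless the reads are strictly filtered. He used Trans-ABySS. Like Trinity, it copes well with lightly trimmed input and usually produces a slightly fuller gene set from it. Throwing away more reads would be likely to cost him a few of the genes he wants to catalogue.

The remaining work is routine.

1. He should keep Trans-ABySS for the full data set, since his trimming choice is suited to that program.

2. He should put the raw root and flower reads through Rcorrector, as he did for the leaf. The uncorrected files should be stored for variant analysis, particularly if the sedge proves to be polyploid, because correction can remove real differences among gene copies.

3. He should apply the same adapter removal and light Skewer settings to the new libraries, preserving coverage of weakly expressed transcripts.

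4. He should combine the tissues in two ways, by assembling all reads together and by merging and clustering three separate assemblies. Labs disagree about which is better. Merging may recover more genes while leaving more redundancy, so the counts of complete and duplicated BUSCO genes should guide his choice.

5. He should repeat his three checks on the final assembly, recording BUSCO recovery, open reading frame content and the share of reads that map back. Poor values on all three would justify looking for leftover adapters in the new libraries, but nothing in the leaf results points that way.

The review requests no changes to his read preparation, and he can start processing the other two libraries now.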